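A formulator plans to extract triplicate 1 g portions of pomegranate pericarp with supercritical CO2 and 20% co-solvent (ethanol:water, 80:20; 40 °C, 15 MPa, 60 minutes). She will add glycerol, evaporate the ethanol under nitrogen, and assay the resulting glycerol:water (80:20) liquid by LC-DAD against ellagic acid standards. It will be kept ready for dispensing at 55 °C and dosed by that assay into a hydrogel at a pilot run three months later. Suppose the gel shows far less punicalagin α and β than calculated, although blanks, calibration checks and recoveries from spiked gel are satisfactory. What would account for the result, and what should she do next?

Satisfactory blanks, calibration checks and spike recoveries make instrument error or poor extraction from the gel unlikely. Quantifying punicalagin against ellagic acid gives equivalents rather than true mass, but that bias cancels if the liquid and gel are measured the same way. Interconversion of the α and β anomers cannot explain a fall in both.

What remains is the assumption that the liquid still had its original concentration when dosed. Punicalagin is an ellagitannin whose ester bonds can hydrolyse and whose phenolic groups can oxidise. Glycerol lowers water activity, but a liquid containing 20% water still supports hydrolysis. Taking a rough two- to threefold rise in rate per 10 °C, three months at 55 °C corresponds to some two to seven years at 25 °C, ample time for substantial loss.

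She can confirm this by reassaying the stored liquid and comparing it with the original chromatogram. Both punicalagin peaks should be smaller, probably with more punicalin and ellagic acid, although the latter may have precipitated. If the new concentration accounts for the gel result, the loss preceded formulation.

The most likely explanation is that punicalagin degraded during hot storage, so the gel was underdosed from an outdated assay. She should prepare fresh extract, store it cold or frozen under nitrogen and away from light, warm only the portion needed for dispensing, and dose from an assay made just before the run.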